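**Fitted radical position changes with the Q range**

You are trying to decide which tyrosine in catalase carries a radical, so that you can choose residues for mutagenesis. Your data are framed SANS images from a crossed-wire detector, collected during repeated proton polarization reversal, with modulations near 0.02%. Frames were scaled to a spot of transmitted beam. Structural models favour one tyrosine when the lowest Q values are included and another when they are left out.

It is customary to fit mean-subtracted frames with a flat offset, but that lets a Q-dependent detector artefact pass as structure. Pixels can vary with the framing by roughly 7 × 10⁻⁴, in a different phase on each row. Beam spots then show a spurious transmission change, which also spreads down their wires and distorts the low-Q amplitudes that help to place your radical.

Repair the data before choosing mutants.

1. Undo the spot scaling, which passes the spot's modulation to the whole curve.
2. Obtain an equally well counted solvent blank under the same microwave cycle, trigger, framing, geometry and beamstop.
3. Using one intensity scale, calculate each run's deviations from its cycle mean. Subtract the blank's deviations from the enzyme's, and refit the candidate sites.
4. Cross-check by fitting the enzyme alone with a smooth background in Q and time, including polarization-dependent incoherent scattering constrained by NMR. Use this route if no blank is obtainable.

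Detectors differ and may drift, so count disagreement between the fits as systematic error. Assign a tyrosine only if the preference survives it.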